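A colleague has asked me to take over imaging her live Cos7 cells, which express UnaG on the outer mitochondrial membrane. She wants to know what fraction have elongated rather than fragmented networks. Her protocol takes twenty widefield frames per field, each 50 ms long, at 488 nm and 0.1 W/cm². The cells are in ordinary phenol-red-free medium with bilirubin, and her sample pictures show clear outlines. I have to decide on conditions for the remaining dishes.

UnaG under blue light makes me think about whether the medium needs changing. Oxygen becomes a problem in localization imaging, where hundreds of W/cm² cut each molecule's burst short and minutes of exposure can freeze a cell. That is when I'd pair bilirubin with glucose oxidase and catalase.

Her intensity, though, is 0.1 W/cm², three thousand times lower than a typical localization setting. In air, k_off is approximately 0.10 × intensity, which extrapolates to 0.01 per second. Twenty frames add up to one second of light, so only about 1% of the molecules should go dark, even before any rebind bilirubin. The dose is tiny, and scoring network shape doesn't depend on photons from individual blinks.

I'll therefore keep her normal air-equilibrated medium. Depleting oxygen would offer nothing useful here and could disturb respiring mitochondria. I'll hold the dishes at 37 °C, use the same bilirubin concentration and exposure throughout, and shutter the light between frames. Then I'll pick fields without regard to morphology, classify the networks and report the fraction for each dish.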